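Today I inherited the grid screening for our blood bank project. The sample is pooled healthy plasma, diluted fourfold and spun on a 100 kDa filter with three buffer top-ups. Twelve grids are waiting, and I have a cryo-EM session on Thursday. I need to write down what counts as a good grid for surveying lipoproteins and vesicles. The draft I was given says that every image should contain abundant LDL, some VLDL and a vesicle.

That draft follows abundance in blood, but I need to predict visibility. The filter keeps immunoglobulins and fibrinogen, and the top-ups will not have removed all the albumin. Projected through the ice, this protein makes a grain that obscures LDL while the larger VLDL shows through. Demanding distinct LDL would make me discard good grids.

I will pass grids with thin vitreous ice and discernible VLDL, meaning filled 30–80 nm spheres without a bilayer. Granularity is acceptable, and anything at 18–25 nm gets recorded as putative LDL. Vesicles should be occasional and around 50 nm, so I will not require one.

My pilot will use aligned movies at 0.55 nm per pixel, −5 µm defocus and about 32 electrons/Å². Its counts will set my frequency thresholds and image numbers.

If we need clearer VLDL and vesicles, I will use a 35 nm size exclusion column, accepting that it depletes LDL and HDL. LDL sizing would need separate isolation or NMR. I cannot say how much LDL is hidden, but comparing purified LDL in buffer and spiked into our retentate would test for masking.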